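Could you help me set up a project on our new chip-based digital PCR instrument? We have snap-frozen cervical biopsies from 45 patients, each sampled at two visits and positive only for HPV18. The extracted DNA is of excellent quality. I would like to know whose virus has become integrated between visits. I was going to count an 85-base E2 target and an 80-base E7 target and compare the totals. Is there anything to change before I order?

Yes, change how much of the virus you examine. Digital counting improves precision, but a genome broken in L1 still lights up an E2 partition. Only a break or deletion that interrupts your amplicon lowers its count.

1. Design five HPV18 hydrolysis-probe assays, each about 1–2 kb, that together cover E1, E2, E4/E5, L2 and L1. Close the gaps as far as possible and keep the late genes. This choice matters most.
2. Make the E6/E7 reference about as long. Your short E7 target would survive fragmentation better than the tiles and create false losses.
3. Pilot each assay separately on intact control DNA, allowing extra extension time. I can't promise that your chip handles such long products, so look for clearly separated positive partitions and ratios near one. If it fails, run the same tiles by qPCR with individual standard curves.
4. Run both visits together, dilute to avoid saturation, and obtain Poisson-corrected concentrations.
5. Calculate R as the lowest tile concentration divided by the E6/E7 concentration. A mean would let four unaffected tiles conceal the broken one.
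6. Start with presumed episomal for R above 0.9, mixed for 0.1–0.9 and integrated for below 0.1. These boundaries come from qPCR, so repeat identically processed intact controls and reduce the upper one if they fall below it. Disregard changes between visits that lie within repeat variation.
7. Count a single-copy human gene and estimate load as 2 × E6/E7 ÷ that count. Beyond about 40 copies per cell, treat negatives cautiously. An integrant that appears at the second visit may simply have been masked by episomes at the first.
8. Sequence junctions from some biopsies and check that they match the depleted tiles. If ligation-mediated PCR finds nothing, repeat it with fresh DNA and another restriction enzyme before rejecting the call.

Even then, complete tandem integrants can pass as episomes, and deleted episomes can pass as integrants.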